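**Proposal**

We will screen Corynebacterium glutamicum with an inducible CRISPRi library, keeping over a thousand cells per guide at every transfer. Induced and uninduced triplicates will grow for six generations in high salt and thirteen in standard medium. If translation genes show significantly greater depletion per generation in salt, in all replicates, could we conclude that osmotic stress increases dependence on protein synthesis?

**Review**

Random loss of guides at transfer is the obvious worry, but thousandfold coverage answers it.

My concern is that the relation between duration and response is stipulated instead of measured. An analysis cannot revise what it has been told, so it adjusts something else. In plant virology, stipulating that two reporter colours start infections equally often, when they don't, lowers the estimated number of founding genomes per cell.

Here proportional depletion is stipulated, and the salt effect probably takes up the slack. Translation guides deplete strongly and may reach a floor in both media. The same log2 fold change divided by six and by thirteen looks about twice as severe in salt, in every replicate. The proposed result could therefore appear without any salt biology.

Please match generations if possible. Otherwise, plot long-screen against short-screen fold changes on log2 axes, and correct any departure from proportional scaling before claiming hits. Calculate strain doublings as n = m + log2((x + 0.5)/b), from culture generations m, induced counts per million x and uninduced baseline b. Align induced samples by cyclic LOESS, rebuild counts as b × 2^(n* − m) using the aligned values n*, rescale to the original totals, and test interactions. Guides at the floor in both media remain uninterpretable.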